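To learn whether a membrane protein binds the greasy groove of the targeting factor TRC40, people spoil the groove with negative charges and see what lets go. But certain Golgi proteins hold on, possibly attracted by those charges, and risk being classed as binding somewhere else.

My other reading was on predicting gene circuit output in E. coli. T7 promoters level off above background however much repressor is supplied, perhaps because polymerase gets in just after replication. Stronger ones leak more. I see no common mechanism, but both methods go wrong by entering an unmeasured zero for something disabled.

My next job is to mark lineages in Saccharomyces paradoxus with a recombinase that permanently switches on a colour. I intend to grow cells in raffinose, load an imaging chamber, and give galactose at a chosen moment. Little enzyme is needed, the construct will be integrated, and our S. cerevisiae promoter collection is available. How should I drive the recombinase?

My unmeasured zero would be the period before induction. Whatever survives a shutdown matters most when the response is sensitive or cumulative, and a heritable mark is both. Like the spoiled groove, my idle promoter could still work, and I would assign old marks to the pulse.

I mustn't borrow the T7 relationship between strength and leak, though. In S. cerevisiae, shortened GALL reaches only 2% of induced GAL1 and still leaks more in raffinose. It has lost one of two adjacent Gal4 sites, which probably undermines Gal80 repression. For S. paradoxus, that ranking is only my suspicion.

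I'll start with full-length GAL1 and compare it with GALL in this species, each driving a stable fluorescent protein from a verified single copy. I'll subtract reporter-free raffinose cultures and divide by corrected, fully induced GAL1. I'll take the tightest adequate promoter, then count prematurely coloured cells in the final strain.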